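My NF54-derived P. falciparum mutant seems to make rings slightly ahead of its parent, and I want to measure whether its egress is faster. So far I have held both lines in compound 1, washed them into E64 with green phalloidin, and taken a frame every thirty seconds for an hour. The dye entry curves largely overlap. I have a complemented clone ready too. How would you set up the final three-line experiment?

Time all three lines without E64, and keep that inhibitor for a separate arm. It can delay vacuole rupture and poration about twofold while widening their spread. If your mutant gains speed through a cysteine protease, E64 could also remove its advantage, so overlapping curves do not yet show equal timing.

Give the lines identical compound 1 holds, wash into phalloidin medium at 37°C, and begin filming at a fixed time within about 4.5 minutes. Pilot to 30 minutes after washout and extend if ruptures are still accumulating, since egress starts later after compound 1 than after compound 2.

Shorten your frame interval, because poration leads host rupture by only seconds. Where you miss it, give rupture time as the upper bound. Count cells that burst before filming as at or before the first frame, or your mutant may look falsely slow. Report those that never burst too.

The delay is not seen consistently across labs, and masking is less certain still. Check both by comparing times, and the mutant-minus-parent gap, with and without E64 in independent experiments.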